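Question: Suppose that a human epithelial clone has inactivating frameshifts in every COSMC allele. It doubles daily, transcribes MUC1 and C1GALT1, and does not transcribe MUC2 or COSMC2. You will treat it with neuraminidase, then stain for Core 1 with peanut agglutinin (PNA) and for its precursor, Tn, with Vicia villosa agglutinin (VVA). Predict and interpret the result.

Model answer: Only one route to a product has been cut, and products persist when a second route is working. Annexin A2 on cultured endothelial cells, for example, still gets clipped when plasmin is inhibited, because another protease leaves a similar fragment.

Likewise, human COSMC knockouts can keep weak PNA staining, probably genuine Core 1, since COSMC2 appears to give the synthase C1GALT1 a little folding support. Frameshifts alone therefore don't establish absence.

That rescue requires COSMC2 to be expressed, and this clone does not transcribe it. With neither chaperone, the synthase should be inactive. I predict bright VVA staining and background PNA binding, and would read this conventionally, as loss of Core 1.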